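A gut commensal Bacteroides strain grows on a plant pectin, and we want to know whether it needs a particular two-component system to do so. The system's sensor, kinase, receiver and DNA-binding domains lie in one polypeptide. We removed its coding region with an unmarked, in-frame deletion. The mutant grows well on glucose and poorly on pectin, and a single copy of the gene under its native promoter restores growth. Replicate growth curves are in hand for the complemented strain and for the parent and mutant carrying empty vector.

A mutant's phenotype reflects both what was removed and what the remaining proteins do in its absence. The right comparison follows from separating those contributions.

1. Let W be the parent's growth rate on pectin, and let S be the reduction caused by losing the system's normal signalling. The question is whether S is meaningfully greater than zero.

2. Consider a system encoded by two genes. Deleting the kinase leaves a regulator that other donors may phosphorylate, with no kinase to switch it off. Deleting the regulator leaves a kinase that may phosphorylate other regulators. Call any resulting reduction U. Treating the effects as additive for illustration, a single mutant grows at W − S − U, where U can differ between the two mutants.

3. Complementation restores signalling and reunites the partners, removing S and U together. Growth returns to W even if S was zero all along. With two genes, you therefore need to delete both, which gives W − S and isolates the quantity of interest.

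4. Now ask what remains in this Bacteroides mutant. The kinase and regulator are parts of the same polypeptide, and its whole coding region is gone. There is no abandoned partner, so U is zero. The existing mutant already grows at W − S, and the usual deletion and complementation analysis is valid.

5. Fit the slope of the natural logarithm of optical density against time during exponential growth for each independent culture. Estimate S as the mean parental rate minus the mean mutant rate, using the empty-vector strains, and calculate its confidence interval.

6. Confirm that the complemented strain recovers the parental rate, which links the defect to this gene. Use the glucose curves to check for a general growth problem.

If the estimates bear out the defect and its rescue, conclude that the system is required for normal growth on this pectin under the tested conditions.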